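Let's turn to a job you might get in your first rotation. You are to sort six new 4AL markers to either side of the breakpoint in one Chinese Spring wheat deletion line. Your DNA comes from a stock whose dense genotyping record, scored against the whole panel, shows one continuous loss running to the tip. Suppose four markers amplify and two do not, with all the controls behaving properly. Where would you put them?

Put the four on the centromere side of the breakpoint and the two beyond it. One line is a reasonable basis for that call here, and I want you to see why.

When would I stop you? I would object if all we had were a banding pattern and a published fraction length. Line 4AL-13 looks like a simple terminal deletion, yet it retains sequence from near the tip, so some distal markers appear proximal in it. Published values also put several distal breakpoints on that arm out of order. With an uncharacterized stock, you would order the lines by marker content and demand a band in all the less deleted ones before saying proximal.

Now look at what came with your DNA. Dense genotyping of this very stock shows a single uninterrupted terminal loss. The comparison across the panel has already been done, and you know what the line contains. Your euploid, nulli-tetrasomic and arm-specific controls take care of the new assays. So write down four proximal and two distal, and move on.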